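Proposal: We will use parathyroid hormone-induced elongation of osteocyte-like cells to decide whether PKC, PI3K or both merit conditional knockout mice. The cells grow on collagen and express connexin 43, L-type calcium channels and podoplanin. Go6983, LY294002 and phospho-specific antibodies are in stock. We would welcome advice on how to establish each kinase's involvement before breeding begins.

Review: Using only what is in stock would let a single compound speak for each enzyme. A compound that also disturbs a neighbouring process gets both effects entered under the name on its label. Plant physiologists meet this with streptomycin, which they apply to stop protein synthesis in chloroplasts. It also slows, apparently indirectly, the removal of a protective pigment by an enzyme made elsewhere.

Here the neighbour may be calcium entry. Go6983 and LY294002 both reportedly affect L-type channels, and channel blockers prevent this elongation, although at doses too high to settle the mechanism. Two hits could therefore reflect one side effect, and launch two unnecessary mouse colonies.

Replicates, viability tests and your antibodies cannot expose that error, because a drug can inhibit its kinase while stopping elongation elsewhere. Pair Go6983 with an unrelated PKC inhibitor, and LY294002 with wortmannin at up to 1 µM, replenished and checked by phospho-Akt. Ask whether the PKC activator PMA elongates cells alone, remembering that it misses atypical isoforms. Titrate nifedipine and diltiazem to block the channel directly. Commit mice to a kinase only when independent ways of disabling it agree.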